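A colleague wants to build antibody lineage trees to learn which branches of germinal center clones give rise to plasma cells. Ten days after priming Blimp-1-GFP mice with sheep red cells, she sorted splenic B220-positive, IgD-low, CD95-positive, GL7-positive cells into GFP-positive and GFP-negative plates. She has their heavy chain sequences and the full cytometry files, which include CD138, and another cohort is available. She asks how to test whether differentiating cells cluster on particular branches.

The branch analysis should wait, because her plates omit part of the population she wants to map. Germinal center cells seem to shed GL7 as Blimp-1 increases, so her gate excluded mutated cells further along toward the plasma cell state. A branch represented by those cells could wrongly appear to produce none. Accepting every GFP-positive cell would create another error by adding mostly germline, probably extrafollicular cells.

She should first reopen her files, select B220-positive, IgD-low, CD95-positive events without a GL7 limit, and plot GL7 against GFP. Counting the GL7-low bright events will estimate what she left behind. Recovering their sequences requires a new sort.

For that sort, she should set the GFP threshold with wild-type germinal center cells and divide the positive range into dim and bright, guided by CD138, which appears mainly on bright cells. Among GL7-positive cells, she should take both dim and bright. Among cells with little or no GL7, she should take only bright ones. Conventional B220-intermediate, CD138-positive plasma cells stay out because they are largely unmutated at day ten.

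CD138 alone must not disqualify a cell, and light or dark zone gates should not be applied. Index sorting will let her refine the plasma cell boundary from B220, CD95 and CD138. Cells should go straight to PCR, since feeder culture would select against bright ones.

The evidence behind these gates is slim, particularly for GL7-negative dim cells, so she should sequence some rejected cells too. Follicular B cells supply the error background, and GFP-negative germinal center cells supply the mutated reference. For in-frame sequences without premature stops, mutation load is 100 times germline mismatches divided by bases assessed, counting only bases of quality at least 30. Fractions qualify when most cells exceed background.

She can then build trees within each mouse, remembering that mutation only suggests germinal center origin and does not establish antigen specificity.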